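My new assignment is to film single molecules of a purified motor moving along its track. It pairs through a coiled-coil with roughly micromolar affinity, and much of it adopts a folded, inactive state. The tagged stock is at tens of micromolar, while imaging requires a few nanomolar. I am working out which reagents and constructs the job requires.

I may already have everything. Equilibrium predicts almost no dimers at imaging concentration, yet my molecules start out mostly paired, and affinity alone says nothing definite about their lifetime. Folding need not defeat me either, because I only need some to be active.

I will try the native motor first: finish each chamber, dilute straight from concentrated stock, and load without pausing. Myosin X runs this way without cargo, although other motors may separate before loading. To find my working window, I will plot run frequency in unbleached fields against time since dilution.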